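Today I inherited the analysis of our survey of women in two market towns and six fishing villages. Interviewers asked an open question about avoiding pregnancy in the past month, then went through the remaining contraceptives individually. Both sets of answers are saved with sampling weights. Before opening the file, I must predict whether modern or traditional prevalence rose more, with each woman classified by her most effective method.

Withdrawal is the tempting bet, but I predict modern methods. Naming them uncovers substantial use, sometimes doubling reported implants and injectables. Also, a pill user who adds withdrawal stays modern under this rule.

I will calculate weighted changes in modern-only (ΔM), traditional-only (ΔT) and combined use (ΔC), then compare ΔM + ΔC with ΔT. I will also report the any-use traditional gain, ΔT + ΔC, which could match or beat the modern gain. Results elsewhere are mixed, so I will check each site and compare interviewers wherever gains are large.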